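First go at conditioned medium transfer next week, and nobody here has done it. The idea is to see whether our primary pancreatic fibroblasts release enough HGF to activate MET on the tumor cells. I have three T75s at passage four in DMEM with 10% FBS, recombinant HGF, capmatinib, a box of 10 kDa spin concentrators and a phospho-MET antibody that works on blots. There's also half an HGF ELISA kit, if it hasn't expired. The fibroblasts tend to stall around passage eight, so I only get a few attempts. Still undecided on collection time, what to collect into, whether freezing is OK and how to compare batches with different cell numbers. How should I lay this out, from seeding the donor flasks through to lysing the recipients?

I'd collect for 48 hours in serum-free DMEM with 0.1% BSA. Freeze one flask's cells now as insurance, and split the other two into four T75s. At 80 to 90% confluence, wash twice with PBS and add 8 mL each. Incubate a cell-free flask alongside as your control medium. If the fibroblasts deteriorate, use 0.5% FBS.

At harvest, count the donors and spin the medium at 300 g for five minutes, then 2,000 g for ten. Dilute batches with control medium to equal donor cells per mL. Single-use aliquots in low-binding tubes keep well at −80°C. Try the ELISA on them, treating values as approximate if it has expired but still gives a good standard curve.

Grow recipients to 70 to 80% in six-well plates and starve overnight in 0.5% FBS. Give them 1 mL of warm control medium, conditioned medium or 25 ng/mL HGF, running the last two with and without 100 nM capmatinib (one hour beforehand and during treatment). After 10 to 15 minutes, rinse with cold PBS, lyse on ice with protease and phosphatase inhibitors, and blot for phospho-MET and total MET.

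Titrate HGF from 0.5 to 50 ng/mL first to learn your detection limit without spending fibroblasts. If neat medium is negative, concentrate it and the control tenfold. If it's positive, an HGF-neutralizing antibody will confirm the ligand.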